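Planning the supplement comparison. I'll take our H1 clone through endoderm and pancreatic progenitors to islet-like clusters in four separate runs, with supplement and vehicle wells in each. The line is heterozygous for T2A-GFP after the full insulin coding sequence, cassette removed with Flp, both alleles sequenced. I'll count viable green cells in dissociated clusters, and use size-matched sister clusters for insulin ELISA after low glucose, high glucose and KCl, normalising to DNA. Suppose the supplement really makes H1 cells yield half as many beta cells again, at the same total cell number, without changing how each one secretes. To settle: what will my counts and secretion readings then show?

Supplement wells should give about 1.5 times as many viable green cells as vehicle, and about 1.5 times as much secreted insulin per unit DNA in low glucose, high glucose and KCl alike. The high-to-low glucose ratio and the relative KCl response should stay the same.

With total cell number fixed, the extra beta cells raise the green fraction, for example from 20% to 30%. Size-matched clusters contain similar amounts of DNA, so each unit of DNA now represents half as many beta cells again. Dividing insulin per DNA by the green fraction should bring the two arms back together.

Could the knock-in distort this? T2A leaves a short tail on the tagged proinsulin, so absolute output might differ from that of parental H1. However, the other allele is intact, the cassette is gone, and both arms use the same clone. Any cost per beta cell therefore applies to both and cancels in the ratio. To change the comparison, the edit would have to alter the response to the supplement itself, and nothing here suggests that it does.

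Baseline efficiency will vary between differentiations, so I'll compare supplement with vehicle within each run and expect the four ratios to scatter around 1.5. I'll read the higher insulin per DNA as more beta cells, each secreting as before.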